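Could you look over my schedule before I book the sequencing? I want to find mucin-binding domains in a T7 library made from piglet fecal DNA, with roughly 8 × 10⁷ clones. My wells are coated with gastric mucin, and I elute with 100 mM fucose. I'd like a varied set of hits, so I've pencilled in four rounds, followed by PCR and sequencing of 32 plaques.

Book eight rounds. Four may preserve variety, but you are unlikely to see the rare binders within it.

Net enrichment, E, can be only about 15-fold per round on mucin, even with fucose elution. A clone represented once in your library would then reach a fraction f of about 0.0006 after round four. Your chance of picking it is 1−(1−f)^32, or about 2%.

Set the length with n = log(target odds / starting odds) / log(E), taking odds as f/(1−f). For a 10% target, your numerator in base ten is 6.95, giving six rounds if E is 15 and seven if it is 10. Those rates are provisional. Measure yours by spiking a known mucin binder into insertless phage at several ratios down to 10⁻⁸ and following it by plaque PCR.

Save every pool, sequence insert sizes that recur, and verify binding with purified proteins on a glycan array. Late pools may contain just a few sequences. If breadth is essential, deep-sequence the earlier pools as well.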